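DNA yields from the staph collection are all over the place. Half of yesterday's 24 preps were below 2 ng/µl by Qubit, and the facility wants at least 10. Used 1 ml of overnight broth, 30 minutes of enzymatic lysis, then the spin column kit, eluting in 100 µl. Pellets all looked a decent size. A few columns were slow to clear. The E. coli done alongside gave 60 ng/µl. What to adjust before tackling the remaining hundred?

Incomplete lysis is the likeliest problem, so adjust the enzyme step first. The E. coli yield shows the kit works, and intact staph cells would explain both low yields and slow columns.

- Use lysostaphin if you aren't already, because staphylococci resist lysozyme. Resuspend the pellet completely in 180 µl of 20 mM Tris pH 8, 2 mM EDTA and 1.2% Triton X-100, with fresh lysostaphin at 100 to 200 µg/ml. Give it an hour at 37°C, then 30 minutes at 56°C with proteinase K and the kit's lysis buffer.
- Too many cells may be overwhelming the enzyme and clogging the columns. Use 0.5 ml of dense cultures, and spin out any debris before adding ethanol.
- Elute in 50 µl of buffer warmed to 60°C, let it stand for five minutes, and pass it through again. This at best roughly doubles the concentration, so it won't rescue the worst preps alone.

Before doing the hundred, take four poor isolates and two good ones and try the new lysis on both 0.5 and 1 ml of culture, eluting all in 50 µl. If both volumes improve well beyond twofold, lysis was the problem. If 0.5 ml does as well or better, you were overloading too. The suspension should clear noticeably at 37°C, so give any cloudy tubes longer before spending a column on them.

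Check whether the failures are coagulase-negative species, as several are less sensitive to lysostaphin. For those, add 20 mg/ml lysozyme alongside it and use a four to six hour culture. If they still resist, or you have no lysostaphin, beat with 0.1 mm beads for two or three 30 second bursts, cooling between them, and purify the supernatant. That is fine for Illumina, though it shortens long reads.

Ask the facility for its minimum volume too, since yesterday's near misses may only need concentrating with magnetic beads.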